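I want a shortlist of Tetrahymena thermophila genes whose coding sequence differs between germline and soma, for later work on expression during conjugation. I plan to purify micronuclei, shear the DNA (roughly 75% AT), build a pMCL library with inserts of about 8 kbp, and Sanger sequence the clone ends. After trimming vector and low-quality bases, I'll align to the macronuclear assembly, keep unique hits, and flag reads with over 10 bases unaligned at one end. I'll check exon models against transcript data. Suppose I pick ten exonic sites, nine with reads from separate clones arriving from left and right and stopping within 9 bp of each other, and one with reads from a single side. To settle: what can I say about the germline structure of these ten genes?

Nine of the genes very probably have an exon interrupted in the germline by an internal eliminated sequence, which is removed as the new macronucleus develops. The tenth is a provisional candidate with only one boundary observed.

At each of the nine sites, reads follow the somatic sequence from either side and then leave it at almost the same point. That is the expected pattern when extra DNA sits between two flanks that are later joined. An offset of a few bases fits short repeats at the junction or slight variation in the excision boundary.

Could cloning have produced this? Long AT-rich inserts can delete or rearrange in E. coli, and one damaged clone could give a partly aligning read. To mimic one of these sites, however, two independent clones would have to break within 9 bp of each other, in a genome of roughly 100 Mb, and be read from opposite sides. Such coincidences should be rare, and they are not a credible explanation for the set of nine. The one-sided site lacks this corroboration, so it needs a junction PCR on micronuclear DNA.

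With the exon models supported by transcripts, I can shortlist the nine as genes whose somatic coding sequence is formed by DNA elimination. The reads give the position and ends of each interruption, though generally not its full length. These genes are suitable for comparing the timing of expression with excision during conjugation.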